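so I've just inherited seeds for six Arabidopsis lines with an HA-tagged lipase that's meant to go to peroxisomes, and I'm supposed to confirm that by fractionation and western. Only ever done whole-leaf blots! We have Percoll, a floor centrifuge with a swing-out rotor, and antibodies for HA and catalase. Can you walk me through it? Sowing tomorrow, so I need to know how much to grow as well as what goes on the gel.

Sow about 60 plants per line, plus wild type, for 20 g of fresh leaves each at four to five weeks. Stagger sowings, allowing two preps a day and spare wild type for practice. Check HA expression by leaf blot first.

1. Darken plants overnight to reduce starch, and work cold.
2. Grind gently in 60 ml of 170 mM Tricine pH 7.5, 1 M sucrose, 2 mM EDTA, 10 mM KCl, 1 mM MgCl2, 5 mM DTT and protease inhibitors. Filter through Miracloth and save some as input.
3. Spin at 5,000 g for one minute to remove chloroplasts.
4. Layer the supernatant over 15% and 38% Percoll in buffered 0.75 M sucrose, above a 36% sucrose cushion.
5. Spin at 13,000 g for 12 minutes, then 27,000 g for 20, braking gently. Check your rotor's rating, and borrow a fixed-angle if necessary.
6. Collect peroxisomes near the bottom, dilute fourfold in buffered 36% sucrose, and repellet for 30 minutes.
7. Load 5 µg each of input, chloroplast pellet, gradient top and peroxisomes, alongside wild type. Probe separately for HA and catalase, adding heavier peroxisome loadings for HA, and report the amounts.

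Look for HA enriching with catalase while Rubisco fades on Ponceau. Expect both up top too, since many peroxisomes break. Borrow a mitochondrial antibody such as anti-VDAC, and because lipases can stick to membranes, confirm import by proteinase K protection with and without Triton.

Some HA-tagged proteins are imported yet barely show in peroxisomes, possibly through degradation or export. That may not apply to your lipase, but try protection on a heavier loading before rejecting a faint line.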